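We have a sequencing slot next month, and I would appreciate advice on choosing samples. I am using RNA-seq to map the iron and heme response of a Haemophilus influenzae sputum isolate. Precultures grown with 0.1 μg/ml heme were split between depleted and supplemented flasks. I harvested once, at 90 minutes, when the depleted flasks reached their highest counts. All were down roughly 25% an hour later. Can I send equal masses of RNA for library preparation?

Hold the libraries until you have checked the preculture. Heme-starved H. influenzae can give erratic total RNA and transcript yields while counts are still at their highest, probably because reserves run low before viability does. Your later loss is small, but it repeats, and it makes the 90-minute harvest suspect. The trouble lies in the starting material, so sequencing inherits it just as Q-PCR would. Loading equal masses cannot ensure that the transcripts within them are reproducible.

First, prepare independent precultures in brain heart infusion with 10 μg/ml NAD across a heme range that includes 0.1 and 2 μg/ml. Incubate for two hours at 37°C. This is the change that matters most, and about 2 μg/ml is a reasonable starting point for a sensitive strain.

Next, wash once with phosphate-buffered saline containing 0.1% gelatin. Transfer about 2 × 10⁷ CFU/ml into broth with NAD, 150 μM deferoxamine and no added heme, keeping supplemented controls alongside. Follow viable counts half-hourly to at least 150 minutes.

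At every intended harvest time, compare total RNA and target yields between replicates. Little is known about the onset or size of the failure, and counts cannot substitute for this measurement.

Before paying for libraries, use Q-PCR to confirm that hitA, tbp1 and hxuC are induced at least severalfold and subside when iron and heme are added back. The ompP2 transcript should stay level. Subtract gyrA Ct from target Ct to get ΔCt, subtract supplemented from depleted ΔCt to get ΔΔCt, and calculate 2^(−ΔΔCt).

Finally, sequence fresh samples from the lowest preculture concentration that maintains viability and gives consistent RNA with clear regulation. Report that concentration, since milder starvation may shorten your gene list by reducing secondary stress. Any comparison between isolates needs a shared, tolerated concentration.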